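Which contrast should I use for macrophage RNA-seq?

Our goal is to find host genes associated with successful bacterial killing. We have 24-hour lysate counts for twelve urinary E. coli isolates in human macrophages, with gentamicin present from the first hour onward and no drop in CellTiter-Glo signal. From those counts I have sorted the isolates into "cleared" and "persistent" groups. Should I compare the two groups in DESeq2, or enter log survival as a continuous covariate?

Gentamicin was present right up to harvest, so "cleared" may include isolates that escaped alive and died outside. Either contrast could then pick up genes associated with escape, which normal CellTiter-Glo readings do not exclude.

Before sequencing, wash infected wells twice, give them two antibiotic-free hours, and plate both the full supernatant (S) and the lysate (L). Watch each isolate microscopically in that medium, because absorbance can miss the first divisions, and collect sooner if any divide. Keep isolates with high S/(S+L) out of your "cleared" group, then choose the contrast.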